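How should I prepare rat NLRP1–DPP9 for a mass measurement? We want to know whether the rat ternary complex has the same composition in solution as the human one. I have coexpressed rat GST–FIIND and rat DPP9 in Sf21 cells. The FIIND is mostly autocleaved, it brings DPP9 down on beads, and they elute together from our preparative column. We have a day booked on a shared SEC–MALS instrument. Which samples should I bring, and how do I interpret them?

Make a preparation in which UPA is expressed from its own construct, and bring your current material as the control.

The ternary complex needs a whole FIIND (ZU5 plus UPA) and another UPA that inserts its N-terminus into DPP9's active site. Human FIIND holds together after cleavage and supplies too little of that extra subunit. It still pulls down DPP9 and coelutes with it, but this binary interaction exchanges quickly and has a Kd around 2–4 µM. Occupancy is F/(Kd + F), so dilution to a free FIIND concentration of 0.5 µM leaves only about 15% of sites filled. Your observations cannot yet exclude the same behavior.

1. Align your FIIND with human residues 1064–1376, and locate the equivalent of residue 1213. Fuse SUMO directly to that residue in a UPA construct, so that endogenous proteases uncover the native end.
2. Coinfect with SUMO–UPA, DPP9, and protease-cleavable GST–FIIND viruses. For the human comparison, choose M1184V FIIND, which stays monomeric. Do not assume that this substitution transfers to rat.
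3. Purify through GST, cut off the tag, and run gel filtration, leaving out the void and any oligomers.
4. Inject each preparation for SEC–MALS at 0.5–1 mg/ml. If you see a double peak, fit the two parts independently.
5. Calculate expected masses from your rat constructs. The human values are roughly 200 kDa for the DPP9 dimer, 35 for FIIND, and 18 for UPA. On that scale, 190–200 kDa is bare DPP9, a leading peak of 250–265 kDa fits one FIIND and one UPA per dimer, and loading both protomers would give about 306 kDa.

Rodent proteins may behave differently, and even the human findings are mixed across labs. Your paired samples will show whether a heavier species depends on added UPA. Treat any stoichiometry from overlapping peaks as provisional and specific to the concentration tested.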